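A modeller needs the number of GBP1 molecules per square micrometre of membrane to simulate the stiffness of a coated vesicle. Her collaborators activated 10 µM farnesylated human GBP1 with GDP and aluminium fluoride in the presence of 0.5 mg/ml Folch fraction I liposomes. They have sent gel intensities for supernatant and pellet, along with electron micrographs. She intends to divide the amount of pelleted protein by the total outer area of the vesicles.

Start from where the protein can go. After activation, a farnesyl group can escape water by entering a bilayer or the interior of a GBP1 polymer. Counting molecules gives

total = S + M + P,

where S is unassembled, M is membrane-bound and P is in free polymers. Polymers sediment without lipid, so a pellet containing the vesicles holds M + P. For membrane area A,

apparent density = M/A + P/A.

Her calculation works only if P is small. With Folch fraction I, P usually dominates, so she could assign a dense coat to nearly bare membrane. Charge does not settle the competition, and 10% phosphatidylserine or PI(4,5)P2 fails to reverse it. The procedure follows from this.

1. Favour M by using 100 nm liposomes of brain polar lipid extract, or Folch with 25% cholesterol alongside a polar extract control.

2. Keep the protein and lipid concentrations, and incubate in magnesium buffer with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. GTP would not hold a stable coat.

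3. Detect M by proximity. Use Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE, excite at 495 nm, and remove directly excited acceptor emission. The FRET ratio I590/(I590 + I520) rises on activation if protein reaches the bilayer.

4. Titrate to the plateau, roughly 10 µM for polar extract. Neither that concentration nor the ratio directly counts bound molecules.

5. Look for P by staining a tenfold dilution and a lipid-free control. Free discs are about 59 nm wide and stacks repeat about every 8 nm, whereas coats form a fringe about 28 nm deep.

6. Divide by A only when FRET and images both show coating, and report an upper bound if polymers remain.

The lipid preference is qualitative and has not been consistent across labs, so her collaborators should confirm it with their own extracts.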